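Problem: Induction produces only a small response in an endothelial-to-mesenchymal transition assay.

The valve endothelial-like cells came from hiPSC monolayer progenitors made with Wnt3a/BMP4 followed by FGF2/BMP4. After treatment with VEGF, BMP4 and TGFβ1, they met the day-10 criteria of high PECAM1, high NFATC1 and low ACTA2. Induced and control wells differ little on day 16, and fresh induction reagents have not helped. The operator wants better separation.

Likely cause: The controls may have drifted toward a mesenchymal state. Specification with BMP4 and TGFβ1 can allow this despite clean initial staining, so day-10 criteria cannot qualify a batch.

Remedy: Differentiate fresh progenitors in E6 with 100 ng/mL VEGF as the only specification factor on days 4–10. Maintain controls at that concentration through day 16.

Verification: Confirm that endpoint controls still resemble day-10 cells in shape, PECAM1 and nuclear NFATC1. Findings are inconsistent across labs, including the onset of drift, so track uninduced cells over time for each line.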